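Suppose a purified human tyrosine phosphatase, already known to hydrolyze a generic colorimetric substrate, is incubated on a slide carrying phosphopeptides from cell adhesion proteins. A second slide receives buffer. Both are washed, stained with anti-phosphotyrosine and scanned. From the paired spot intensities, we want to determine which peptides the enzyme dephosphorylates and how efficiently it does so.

Treat dimmed spots as candidates until you have tested dependence on catalysis, looked for retained protein and measured product in solution. This follows from how staining arises: brightness is proportional to the phosphopeptide present multiplied by the fraction the antibody can reach. Your enzyme or a contaminant can reduce the first factor, and bound protein reduces the second. One ratio cannot distinguish these causes, whatever the colorimetric assay showed.

1. Hydrolysis requires a working active site, whereas binding may not. Therefore run buffer, enzyme and equally concentrated catalytic mutant, and compute 1 − (treated signal/buffer signal) for well-stained peptides. Mutant hits can outnumber enzyme hits, though there is too little evidence to say how often. Examine overlaps individually, because cysteine mutants can hold on to real substrates.

2. Occupying the active site should protect the spots. Repeat with 100 µM orthovanadate and, separately, 600 µM soluble phosphopeptide. Since both can block binding too, protection leaves masking possible.

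3. Masking requires protein on the spot. Look for it with an antibody against the enzyme.

4. Removing protein restores access but cannot replace phosphate. Before phosphotyrosine staining, give treated and buffer slides 20 minutes in 6 M urea, 20 minutes in 3 M urea, and water washes. Returning signal indicates masking, and lasting loss supports a chemical change.

5. Hydrolysis must create product, which makes this the decisive test. Incubate soluble top hits, a randomly selected non-hit and a known substrate with enzyme. Stop at several times with 1% trifluoroacetic acid and measure both forms by HPLC. The hits and known substrate should convert, and the non-hit should not.

6. Efficiency requires rates. Fit initial rates to v = kcat[E][S]/(KM + [S]) over concentrations spanning KM, and compare kcat/KM with related phosphatases. A slide ranks only what was printed, so if the best peptide is slow, let structural relatives suggest non-protein substrates.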